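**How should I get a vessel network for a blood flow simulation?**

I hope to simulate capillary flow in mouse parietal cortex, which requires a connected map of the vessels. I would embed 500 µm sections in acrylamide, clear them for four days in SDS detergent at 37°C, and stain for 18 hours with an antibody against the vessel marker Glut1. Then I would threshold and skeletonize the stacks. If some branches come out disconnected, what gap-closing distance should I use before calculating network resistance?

**Best answer**

Settle your clearing time before choosing a gap distance. In mouse cortex prepared as you describe, an 18-hour Glut1 stain already reaches less deeply after three days of SDS than after two. Unlabeled central capillaries would vanish from your map and inflate its resistance, and gap closing cannot recover whole missing branches.

Plan on two days, but test that choice, as the effect isn't consistent across labs. Give matched sections one, two, three and four days. Wash them equally, stain for 18 hours, and image right through with one set of acquisition settings. Compare vessel brightness above background and the depth where it falls to half maximum. You need both because poor binding can produce a deceptively even profile.

Keep four days if it is no worse. Otherwise, take the best shorter time with an imageable center, and allow three days of staining for the real samples.

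If transparency demands longer clearing, extra staining is worth trying on a spare, though rescue is unproven. Use it if central capillaries label well, and cut thinner sections if they don't.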